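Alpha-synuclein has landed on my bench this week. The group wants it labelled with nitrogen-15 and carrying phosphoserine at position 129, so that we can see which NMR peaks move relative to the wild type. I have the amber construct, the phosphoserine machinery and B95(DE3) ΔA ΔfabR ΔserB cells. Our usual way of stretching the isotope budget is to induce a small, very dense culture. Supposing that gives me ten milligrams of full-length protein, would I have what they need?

I couldn't assume so. In this strain, which lacks release factor 1, high-density labelling gives plenty of full-length protein, but at worst about 90% has no phosphate. I could end up comparing two essentially unphosphorylated samples. Warm, low-density growth largely restores phosphorylation, to roughly 80–90% or better, so the growth conditions matter more than my milligram count.

I'll use complete labelled medium at 37°C, add 0.11 mM IPTG at an OD600 of about 0.8, and harvest about 4 hours later. I'll report the batch by its phosphorylated fraction on a Phos-tag gel.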